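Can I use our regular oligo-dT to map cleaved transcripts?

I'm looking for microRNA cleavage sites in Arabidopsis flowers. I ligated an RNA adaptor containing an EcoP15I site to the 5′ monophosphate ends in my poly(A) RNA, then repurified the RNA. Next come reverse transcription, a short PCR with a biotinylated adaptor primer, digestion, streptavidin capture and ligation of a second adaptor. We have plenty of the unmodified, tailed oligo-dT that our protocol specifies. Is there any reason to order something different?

No, use what you have.

The time to order something different is when a 5′-tag library gets its handle by template switching. In that design, unmodified oligo-dT can yield junk containing the primer itself, and putting 5′ biotin-TEG on it as well as on the switching oligo seems to reduce this. The evidence is slight. The proposed explanation is that reverse transcriptase runs off the primer's exposed end and continues onto the biotinylated switching oligo, creating something that is captured and amplified like a true tag.

You attached your handle directly to the RNA by ligation and then cleaned it up. Your reverse transcription includes no switching oligo, so this source of junk does not apply, and biotinylating the primer would just spend bead capacity on the wrong end of the cDNA.

Follow your protocol, with biotin on the adaptor-side PCR primer only. After the second ligation, amplify, gel-purify the expected band and sequence. Then map the first transcript base of each tag and look for peaks within predicted microRNA target sites.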